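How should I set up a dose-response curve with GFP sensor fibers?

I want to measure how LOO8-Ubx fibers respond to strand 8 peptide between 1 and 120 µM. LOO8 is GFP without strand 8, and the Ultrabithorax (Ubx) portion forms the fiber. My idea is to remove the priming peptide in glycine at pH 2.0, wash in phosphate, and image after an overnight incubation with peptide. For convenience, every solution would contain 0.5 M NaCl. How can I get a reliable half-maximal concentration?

You would get a flat curve and could wrongly conclude that the peptide binds too weakly to measure. These fibers regain no significant fluorescence after stripping and washing at 0.5 M NaCl, even with your top dose. The leading explanation is that negative residues around the empty pocket stick to positively charged Ubx, an attraction that salt screens. Salt might instead protect the sensor in acid or assist refolding, but the recipe is the same either way.

1. Make fibers from 10% LOO8-Ubx and 90% plain Ubx. This lowers residual fluorescence by a variable amount. It also weakens the signal and won't restore sensing by itself.

2. Select diameters of 10–20 µm. Thick fibers retain more background, and very thin ones snap.

3. Strip for 10 minutes in 0.1 M glycine-HCl at pH 2.0 containing **1.0–1.25 M NaCl**.

4. Wash three times, for 10 minutes each, in phosphate at pH 8.0, again with **1.0–1.25 M NaCl**. The salt is the change that matters most, and you should keep it in both stages because it is unclear which one needs it. Don't push on to 1.5 M, where background becomes as bright as the signal.

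5. Incubate separate fibers at each dose overnight at 25°C in phosphate with 0.5 M NaCl. Include identically treated fibers with no peptide. Use each fiber once, as repeated stripping and rebinding hasn't been validated.

6. Image at fixed settings, subtract the no-peptide mean, and plot the replicates against concentration.

At 120 µM, expect signal-to-noise of about 3, compared with about 1 for your original plan. How well lower doses work is an open question, and your series will have to show where the response disappears. Run zero and 120 µM first. If they separate clearly, run the full series, and quote a half-maximal concentration only if the curve reaches a plateau.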